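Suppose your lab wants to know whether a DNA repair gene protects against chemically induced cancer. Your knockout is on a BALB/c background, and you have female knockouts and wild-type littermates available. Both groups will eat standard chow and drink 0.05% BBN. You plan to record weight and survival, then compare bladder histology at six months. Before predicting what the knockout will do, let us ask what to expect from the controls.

Wild-type BALB/c females under these conditions develop cancer chiefly above the bladder, in the renal pelvis or ureter. By 17 to 20 weeks, anticipate it in close to 90 percent of those you can evaluate, with bladder cancer below 20 percent. When a control wastes away despite drinking normally, invasive upper tract carcinoma should be your first suspicion.

Consider what that does to your comparison. Many controls may never reach six months. If the knockout accelerates cancer, those mice could die sooner with clean bladders, and you would wrongly blame general sensitivity to the chemical.

So stop at about week 17, and check weight, posture, and urine for blood from the first month. From every animal, however it died, section both kidneys, both ureters end to end, and the bladder. Compare genotypes at each site separately. Feed everyone the same documented chow, because diet can change which organ develops cancer.

These expectations have only a small evidence base. Try a few wild-type females first, and pursue other causes if sick animals lack invasive tumors.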